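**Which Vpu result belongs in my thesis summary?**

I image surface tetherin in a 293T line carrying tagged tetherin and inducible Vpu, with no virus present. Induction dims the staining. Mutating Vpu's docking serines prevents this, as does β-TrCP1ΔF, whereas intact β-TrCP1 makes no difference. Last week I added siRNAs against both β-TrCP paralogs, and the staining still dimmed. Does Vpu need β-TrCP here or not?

**Best answer**

You cannot tell yet. The mutation and ΔF both deny access to one motif, whichever partner matters, while siRNA may leave enough ligase to work.

Delete both paralogs, then restore β-TrCP. In each background, calculate induced divided by uninduced staining for normal and mutant Vpu. If deletion makes normal Vpu as weak as the mutant and restoration reverses that, the motif's effect needs β-TrCP. A persisting gap supports a ligase-independent role. Published findings conflict, so verify this in your line. Meanwhile, write "requires the motif and persists after knockdown."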